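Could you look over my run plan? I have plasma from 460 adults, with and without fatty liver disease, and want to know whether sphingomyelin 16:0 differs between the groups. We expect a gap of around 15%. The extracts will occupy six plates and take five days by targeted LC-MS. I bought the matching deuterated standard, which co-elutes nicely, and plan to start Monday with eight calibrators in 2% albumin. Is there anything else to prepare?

Prepare those calibrators for all six plates, spacing them evenly. Even with a matching deuterated standard, sphingomyelin area ratios can drift enough to imitate or hide your 15% gap, so Monday's slope may be wrong by Friday.

Fit each series separately, weighted 1/concentration. Convert every sample using the acceptable curve nearest in injection time: concentration = (area ratio − intercept)/slope. Merging curves would preserve the drift.

Randomise participants and include six pooled controls per plate. Drift is unpredictable, so check that corrected controls stay level, with a coefficient of variation within 25%.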